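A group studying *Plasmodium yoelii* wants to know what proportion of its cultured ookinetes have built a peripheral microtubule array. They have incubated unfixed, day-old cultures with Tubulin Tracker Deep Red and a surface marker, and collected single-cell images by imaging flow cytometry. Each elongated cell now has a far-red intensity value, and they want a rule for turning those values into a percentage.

Most people would set a threshold and count the bright cells. However, a cell is bright only if it has an array and admits the dye. Ignoring background, this gives:

fraction labeled = fraction with an array × probability that such a cell takes up enough dye.

Counting works only when the last term approaches one. In *P. berghei*, 4-hour zygotes stain directly, but for intact 24-hour ookinetes that term appears close to zero. No threshold can recover the missing signal, so uptake must be raised at the bench.

Incubate the cells in 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and stain at 1:2000 for 45 minutes at room temperature. Select ookinetes by surface marker and shape, then count those with peripheral signal. Because only some cells become accessible, this fraction is a lower bound. The true proportion calls for fixed-cell immunofluorescence.

Findings are qualitative and vary among labs even for *P. berghei*, so *P. yoelii* needs its own test. Stain an untreated aliquot alongside, and adopt the mildest exposure that adds signal while preserving shape.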